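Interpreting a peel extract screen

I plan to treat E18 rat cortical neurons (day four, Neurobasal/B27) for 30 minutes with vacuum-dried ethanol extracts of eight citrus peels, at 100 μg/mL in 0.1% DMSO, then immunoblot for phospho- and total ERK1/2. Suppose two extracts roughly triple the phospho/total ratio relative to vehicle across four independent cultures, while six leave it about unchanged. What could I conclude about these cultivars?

Let's start with what differs between the wells. Each gets 0.1% DMSO, and we might wonder whether the solvent itself shifts ERK phosphorylation. To explain this pattern, it would have to triple the signal in two treatments while doing nothing extra in the vehicle and six other treatments containing the same amount. To hide activity, it would have to suppress the pathway or push it near its ceiling, yet we can see a threefold response. At this low, matched concentration, we can set DMSO aside. Vacuum drying likewise leaves little ethanol to worry about.

Next, we can ask whether adding any crude plant material would disturb the neurons. At 100 μg/mL, even an extract made entirely of simple sugars would add only roughly 0.5 mM solute, which is trivial against the medium's osmolarity, and the medium should buffer the acids. The six inactive extracts also argue against a general effect of handling or peel material. Something particular to the two active extracts is much more likely, although the blot cannot tell us whether it acts through a beneficial pathway or a stress response.

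Then we consider how far the samples represent their cultivars. Four cultures establish that the neuronal response is reproducible, but peel composition also varies with ripeness, season and storage. That limits how widely we generalise without undermining the screen.

So we can conclude that the sampled peels of two cultivars contain ethanol-extractable material that raises ERK1/2 phosphorylation about threefold in these neurons, making them the ones to fractionate and confirm with another batch of fruit. The other six show no detectable net activity at 100 μg/mL and 30 minutes, which does not mean they lack active compounds altogether. We have two sound hits, with the responsible molecules, mechanism and any neuroprotective value still to be established.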